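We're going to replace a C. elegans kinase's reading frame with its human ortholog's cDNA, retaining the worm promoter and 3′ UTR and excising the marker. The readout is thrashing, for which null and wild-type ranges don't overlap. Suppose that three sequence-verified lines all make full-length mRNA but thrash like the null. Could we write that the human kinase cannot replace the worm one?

An insensitive assay is the obvious objection to a negative result, but yours separates the controls cleanly.

The weak link is the inference from RNA being present to protein having had a fair trial. When a coding sequence is moved into another gene's surroundings, its output may fall short, and independent lines will all share that defect. Your three lines could therefore agree in making a conserved kinase look unconserved.

This false negative occurs with human PTEN at daf-18. Between the worm's own promoter and 3′ UTR it is transcribed yet behaves as a null, although a different single-copy construct rescues. Inadequate protein is the suspected cause. The evidence is from one gene, so for your kinase it is only grounds for a check.

You could write only that this construct doesn't rescue. To go further, overexpress the cDNA from an extrachromosomal array in the tissue where the kinase acts. If thrashing improves, rebuild the knock-in on the pattern that succeeds for PTEN, provided that your gene doesn't depend on native 3′ UTR regulation. Use the native promoter, GFP::T2A, human coding sequence and unc-54 3′ UTR, and keep the selection cassette downstream, since any of those changes might matter.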